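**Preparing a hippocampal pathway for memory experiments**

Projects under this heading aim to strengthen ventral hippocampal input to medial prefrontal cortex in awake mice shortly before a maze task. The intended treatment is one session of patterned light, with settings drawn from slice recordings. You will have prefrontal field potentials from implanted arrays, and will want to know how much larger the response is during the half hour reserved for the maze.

1. Test induction before training a maze cohort, because transfer from slices varies. In awake mice, orbitofrontal 5 Hz or theta-burst with 50 Hz bursts hardly changes striatal responses, although 60 Hz markedly depresses them. Other labs' findings differ, with related protocols working in other pathways, so presume neither outcome here.
2. Reserve a time-matched group for test pulses alone. Without it, drift could pass for strengthening.
3. Set a reliable test response, then measure it for half an hour on each side of induction to cover the maze period.
4. Reduce each array to one average change per mouse, since its electrodes aren't independent. Compute a confidence interval for treated minus control animals, and add mice if it is too broad to judge.
5. If the groups clearly coincide, use a positive control to show that the response can change. Then explore dose, pattern or site, none of which is a guaranteed remedy.
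6. Describe any gain as a larger evoked response, because this comparison doesn't identify its cause. Start maze work when that gain is clear and lasts the half hour.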